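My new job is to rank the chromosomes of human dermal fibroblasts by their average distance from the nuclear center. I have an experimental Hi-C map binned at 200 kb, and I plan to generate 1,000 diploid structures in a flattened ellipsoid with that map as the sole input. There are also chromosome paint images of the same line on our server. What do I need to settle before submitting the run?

The main thing to settle is how far down the interchromosomal probabilities I go. My instinct is to call everything under 1% noise. But when populations like mine are rebuilt from idealized, simulated fibroblast contacts, even a cutoff of 0.008 gives the wrong radial positions, while 0.002 recovers those of the reference model. Each faint contact touches only a few structures. Taken together, they constrain where whole chromosomes go, which is exactly what I am ranking.

First, I'll give contacts between chromosomes a cutoff of their own, so I can change it without touching the one within chromosomes. The target is about 0.002. That means admitting pairs expected in two structures out of my thousand, and being so near the sampling limit is no reason to throw them out.

Second, I'll work down to it gradually. I'll load the most probable contacts, optimize to convergence, add the next tier and converge again. Partway through, the restraints may all be met and the distances inside each chromosome may look fine. I must carry on regardless, since a nicely folded chromosome can still be in the wrong place.

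Third, my map is experimental. Random ligation and counting noise weigh most on the very contacts I am adding, so I can't assume the advantage from simulation carries over. I'll build another population that ends at 0.008, with the same matrix, nuclear shape, intrachromosomal cutoff and optimizer settings.

Fourth, the paint images stay out of both fits. I'll extract radial positions for the painted chromosomes, calculate the same quantity in each population, and see which agrees more closely.

So I am submitting two runs, ending at 0.002 and 0.008, and the ranking will come from the one the images support.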